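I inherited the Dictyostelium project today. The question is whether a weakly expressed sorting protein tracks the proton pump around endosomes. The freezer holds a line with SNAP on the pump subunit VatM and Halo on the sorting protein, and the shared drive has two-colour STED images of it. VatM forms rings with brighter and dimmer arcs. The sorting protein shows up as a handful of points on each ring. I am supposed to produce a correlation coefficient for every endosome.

A handful of points per ring is what stops me. It is enough to place the protein on endosomes, but a trace through those points would mostly record which molecules happened to take up dye and emit. I would probably get a small r even if the protein followed VatM closely. Repeating frames would show me photon noise, while unlabelled molecules would stay invisible every time.

So what does each channel need? VatM has to supply a sharp contour, which earns it STED and Halo, usually a denser labeller than SNAP. The sorting protein has to supply a dependable intensity, so I want a GFP fusion read confocally, pooling more molecules and photons per spot.

I will build that line, take GFP first, check registration, trace the VatM rings and calculate Pearson's r along them. I will report brightness beside r and use circularly shifted profiles as my chance comparison. The old images remain my evidence for location.

I can claim nothing finer than about 250 nm. The case for GFP rests on how the signals look, so I will try the faintest cells first.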